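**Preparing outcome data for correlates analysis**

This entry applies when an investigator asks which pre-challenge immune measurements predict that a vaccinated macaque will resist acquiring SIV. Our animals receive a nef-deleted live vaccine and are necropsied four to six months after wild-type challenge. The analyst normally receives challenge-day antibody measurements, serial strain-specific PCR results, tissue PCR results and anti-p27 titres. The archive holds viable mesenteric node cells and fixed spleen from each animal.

1. Mark animals with confirmed challenge viraemia as overtly infected, and leave the others uncoded. Coding every PCR-negative animal as resistant could make a correlate of viral control look like a correlate of blocked acquisition.

2. Assay node T cells by intracellular cytokine staining, using only Nef peptides absent from the vaccine. A response suggests that challenge virus once made protein, provided the vaccine has not repaired its deletion.

3. Subtract the medium-only percentage to remove background. Begin with a 0.01% threshold, increasing it for sparse events or higher negative controls.

4. Score spleen blind for wild-type Nef beside uninfected, vaccine-only and challenge-only sections. Agreement with the T cell result strengthens the call.

5. Code aviraemic animals with reproducible responses, staining or trace challenge nucleic acid as probable controlled or cleared infections. Reserve "no evidence of infection" for valid negatives throughout, without an antibody boost. Otherwise negative animals with missing or borderline results are indeterminate.

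6. Compare immune measurements with these groups kept separate. The markers' accuracy is unestablished, so check unchallenged vaccinees and see whether conclusions survive omitting the probable group.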